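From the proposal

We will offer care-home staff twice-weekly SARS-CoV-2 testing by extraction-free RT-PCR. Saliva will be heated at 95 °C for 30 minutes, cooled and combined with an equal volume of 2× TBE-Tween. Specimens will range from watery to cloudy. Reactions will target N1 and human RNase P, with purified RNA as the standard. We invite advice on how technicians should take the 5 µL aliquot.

Reviewer's comments

Nothing in this workflow separates the target from the rest of the specimen. Native constituents often obstruct detection enzymes, and a pure standard gives no warning. Researchers measuring an algal sugar polymer can get no signal from concentrated medium until they purify it, possibly because neighbouring polymers inhibit their enzymes.

Your likely inhibitors are salivary particulates, and the transfer determines how many reach the well. Technicians will instinctively homogenise an uneven specimen. Doing so can push threshold cycles upward and send infected staff to work with negative reports.

Please specify that mixing ends with buffer addition. Tubes should then stand upright at room temperature for at least five minutes, and the aliquot should come from above the sediment. Any disturbed tube must settle again.

Not every laboratory finds this benefit, so budget for a few dozen individual salivas, spiked with inactivated virus and tested both mixed and settled. Also state that settling leaves some misses, which neither appearance nor normal RNase P will reveal. Staff with symptoms and a negative result should be swabbed.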